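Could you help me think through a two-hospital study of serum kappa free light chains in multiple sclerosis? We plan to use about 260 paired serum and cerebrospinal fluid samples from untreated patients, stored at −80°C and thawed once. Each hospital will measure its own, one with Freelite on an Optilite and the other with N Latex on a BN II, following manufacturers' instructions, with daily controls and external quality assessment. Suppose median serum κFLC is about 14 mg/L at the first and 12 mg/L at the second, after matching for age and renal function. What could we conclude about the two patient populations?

Let's draw two boxes, one for each hospital. The first contains its patients, Freelite and the Optilite, and the second contains different patients, N Latex and the BN II. Population and method change together, so our 2 mg/L gap is the sum of both effects.

How large would the method effect need to be? A bias of about 17% would explain everything. Freelite uses polyclonal antibodies, read here by turbidimetry, while N Latex uses monoclonal antibodies and nephelometry. They have different calibrators, recognise light-chain forms differently and lack a common international reference standard. Disagreement of roughly 10–20% is entirely plausible, and its size and direction can vary with concentration and reagent lot. The possible artefact is therefore as large as our signal.

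Do our safeguards remove it? Daily controls show that each assay is stable against its own targets. External quality assessment usually judges laboratories against others using the same method, so both can pass while disagreeing. Matching for age and renal function removes important biological differences but leaves calibration untouched. Storage is a much smaller concern, since both sites use −80°C and one thaw.

We might hope the paired CSF rescues us, because a shared proportional bias cancels in the CSF-to-serum quotient. That can make the κFLC index more comparable, but it doesn't correct the serum concentrations themselves.

So we can say that the measured medians differ, but we cannot conclude that the populations do. An assay difference could readily account for the whole gap, and these data cannot establish that the populations are equal either. To find out, we should measure all sera on one platform, with the sites mixed across runs. Alternatively, we can run roughly 40–60 sera from both hospitals on both systems, estimate the bias with Passing–Bablok regression and Bland–Altman plots, and see whether any difference survives correction.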